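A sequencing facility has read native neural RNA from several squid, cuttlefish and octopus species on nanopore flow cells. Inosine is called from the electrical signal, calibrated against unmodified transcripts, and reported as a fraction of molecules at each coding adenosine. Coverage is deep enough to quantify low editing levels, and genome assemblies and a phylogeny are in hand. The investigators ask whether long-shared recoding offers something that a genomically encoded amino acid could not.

Begin with what produces an inosine signal: a genomic A whose edited product is tolerated. Formerly encoded residues are likely to be tolerated, so restorative edits should abound whether editing is useful or merely compensatory. Sorting by ancestry therefore settles nothing. Retain everything and derive what follows if each position is best as plain A or plain G.

A position that becomes G gives no inosine signal on any instrument. Hence, for each path from ancestor to descendant, leave that descendant out of editing calls and conservation filters. Require editing in two other species, including a descendant of that ancestor, and take their mean level.

Let N and S count nonsynonymous and synonymous sites above 10%, and Nw and Sw those below 5%. If weak sites favour A, Nw/Sw measures how much unwanted recoding survives per silent site. Provided stronger unwanted editing is removed at least as efficiently, NA = S × Nw/Sw caps the strong sites favouring A. At least NG = N − NA favour G.

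Next obtain the path's nonsynonymous and synonymous A-to-G rates, RN and RS, from ancestral adenosines that two other species retain. A favoured G fixes at least neutrally, so expected substitutions have a floor of NA × RN + NG × RS.

Because these inputs are sampled, repeatedly draw all editing and substitution rates from normal distributions with binomial variances, followed by Poisson draws of NA and both substitution counts. The proportion of totals no greater than the observed count is P. The share of N that must be withdrawn as never substituting, to bring the median to that count, estimates the adaptive fraction.

This inference covers shared, strong sites as a group. Paths sharing branches are dependent, and few sites or short branches give little power. Coleoid replacement rates remain disputed between labs, so separately alter the species, ancestral calling rule, tree and cutoffs. Also allow for slowly evolving genes by remeasuring backgrounds inside edited genes, more than 200 bases from recoding sites.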